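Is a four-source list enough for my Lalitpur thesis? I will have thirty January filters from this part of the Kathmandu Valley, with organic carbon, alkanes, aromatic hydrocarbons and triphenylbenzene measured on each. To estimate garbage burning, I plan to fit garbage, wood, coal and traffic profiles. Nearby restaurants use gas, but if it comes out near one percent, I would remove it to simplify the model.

Keep gas in. In Kathmandu Valley winter source fits, it takes only a percent or two of organic carbon, but dropping it pushes the garbage estimate up by about half. Including the garbage tracer triphenylbenzene does not prevent this, and the fit statistics scarcely register it.

Run your thirty filters with and without gas, changing nothing else, and compare every source's contribution. The lower garbage figure isn't established as the more accurate one, so put both in your thesis if the gap exceeds the model's uncertainty.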